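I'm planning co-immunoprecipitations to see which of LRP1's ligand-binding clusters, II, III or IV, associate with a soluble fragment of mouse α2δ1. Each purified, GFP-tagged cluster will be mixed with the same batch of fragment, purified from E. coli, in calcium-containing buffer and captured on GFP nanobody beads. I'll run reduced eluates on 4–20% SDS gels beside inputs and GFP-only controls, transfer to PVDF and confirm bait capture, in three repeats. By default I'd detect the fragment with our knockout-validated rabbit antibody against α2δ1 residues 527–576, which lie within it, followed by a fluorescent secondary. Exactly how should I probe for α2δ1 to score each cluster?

My score will be fluorescence at the fragment's position in each eluate, so I need that band to mean fragment retained by the cluster.

The beads could shed nanobody, but it runs near 15 kDa and has no rabbit heavy or light chains for the secondary to recognise. Any unexpected signal from it would also appear in the GFP-only lane, as would fragment that stuck to beads or GFP, or simply precipitated. GFP fluorescence should be lost on heating in SDS and falls outside the usual far-red channels anyway.

Could the antibody recognise a cluster or one of its breakdown products? The GFP-only lane would not reveal that. However, the antibody is knockout-validated, LRP1 is widely expressed and would remain in α2δ1 knockout material, and a spurious band would also have to match the fragment's position in the input. That combination seems remote. With purified components there should be little endogenous α2δ1, and it would be distinguishable by size.

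Could a bound fragment go undetected? Residues 527–576 lie within it, and reduction and denaturation separate it from the cluster, so binding cannot mask the epitope. The input lane shows directly whether the antibody recognises this unglycosylated bacterial product and whether it transfers. Bait capture is being confirmed, and calcium is present to support the clusters' folding. The fragment might lack a fold or glycan needed for binding, but that confines the conclusion to this fragment and would not be changed by another probe.

I see little risk of the detection method misleading me, so I would go ahead with the default. I would probe the blocked PVDF with the rabbit 527–576 antibody at its established dilution, follow with fluorescent anti-rabbit secondary, and image below saturation. A cluster scores as associating when the band matching the input fragment is consistently enriched over GFP-only across the three repeats, with its bait captured.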